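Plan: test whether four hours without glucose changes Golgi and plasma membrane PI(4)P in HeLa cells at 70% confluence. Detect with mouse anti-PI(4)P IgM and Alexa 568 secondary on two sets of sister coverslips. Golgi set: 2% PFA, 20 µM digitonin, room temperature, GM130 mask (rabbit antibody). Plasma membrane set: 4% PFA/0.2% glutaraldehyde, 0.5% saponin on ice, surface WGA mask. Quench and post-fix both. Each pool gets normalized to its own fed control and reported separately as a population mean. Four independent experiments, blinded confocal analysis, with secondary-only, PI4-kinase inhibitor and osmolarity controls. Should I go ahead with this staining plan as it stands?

My antibody reports only the PI(4)P that survives processing and remains accessible, so I should ask whether each preparation suits its membrane. Aldehydes barely fix lipids. Mild digitonin after light fixation leaves the Golgi pool reachable, while glutaraldehyde and cold saponin preserve the more fragile plasma membrane signal. The two sets will have different detection efficiencies, but I never divide one by the other. Normalizing each to its own fed control removes that difficulty.

The masks are biological molecules too, and starvation could alter them. HeLa cells rely heavily on glycolysis, and energy stress may loosen the Golgi ribbon or release some peripheral proteins. GM130 generally stays with Golgi fragments, however. It marks the cis side, whereas much PI(4)P lies towards the trans side, but these overlap substantially at confocal resolution, which is adequate for a regional population mean.

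WGA recognizes sugars, and I am withdrawing their main precursor. Still, most surface glycoproteins outlast four hours, and I need only an outline, so modest dimming would hardly move the measurement. The lectin could also bind internal glycans or the heavily glycosylated IgM if used throughout a permeabilized cell. Mine is a surface label, and any antibody captured by it would show up as signal that resists the kinase inhibitor.

That leaves the detection itself. IgM is bulky and multivalent, so brightness need not scale exactly with lipid abundance, and bound proteins may hide some headgroups. This limits how literally I can read a percentage, but my question is whether each detectable pool changes. The inhibitor tests responsiveness, while quenching and the secondary-only samples cover glutaraldehyde background. Post-fixation keeps the bound antibody in place during imaging.

None of these gives me a convincing route to a false difference between fed and starved cells that the design would miss. I am confident the staining fits the question, and I will run the four experiments as written.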